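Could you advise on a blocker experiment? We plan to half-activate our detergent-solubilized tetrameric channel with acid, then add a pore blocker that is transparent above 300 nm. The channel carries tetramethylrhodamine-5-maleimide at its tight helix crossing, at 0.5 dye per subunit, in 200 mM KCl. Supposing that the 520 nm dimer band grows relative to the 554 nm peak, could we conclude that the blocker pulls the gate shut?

The usual objection would be absorbance from the compound, but yours contributes none at either wavelength. I am more concerned that you are judging distance by a contact between probes fixed almost directly to a rigid structure. Such a contact needs the right angle as well as a short gap. Tight packing can hold the partners askew, while a little slack lets them settle against each other.

Here the partners are rhodamines, which must stack face to face to absorb at 520 nm. At one channel gate of this kind, stacking can increase on opening, probably because the loosened helices let the dyes align. That is known for just one site, but it means that a blocker which props the gate open could give exactly the spectrum you would attribute to closure.

The band depends on freedom to orient as well as proximity, so use it as an empirical marker and establish its direction with blocker-free open and closed samples. For separation, measure anisotropy. Neighbouring identical dyes exchange energy (homo-FRET), which depolarizes their emission without requiring contact. Titrate the blocker into your present preparation and into one with 0.05–0.1 dye per subunit, where most labelled channels have a lone dye. That control should hardly move, and the mean lifetime should be constant across both preparations and all doses. If those checks pass, falling anisotropy in the heavily labelled sample supports closure, and rising anisotropy supports opening.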